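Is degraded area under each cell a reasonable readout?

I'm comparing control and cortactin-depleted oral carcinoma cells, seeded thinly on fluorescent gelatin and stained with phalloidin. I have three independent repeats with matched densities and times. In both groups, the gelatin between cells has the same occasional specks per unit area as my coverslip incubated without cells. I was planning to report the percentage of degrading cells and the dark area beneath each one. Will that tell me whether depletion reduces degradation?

Yes, your plan suits these images.

Scoring beneath cells becomes misleading when cells also digest gelatin at a distance, for instance by releasing vesicles that carry protease. That activity can shift much more than the activity underneath. You would then need a separate count per unit of cell-free area, along with live tracking on the same gelatin to assess footprints.

However, you say that the space between your cells matches the coverslip without cells in both groups. Those specks are background, so there is no detectable distant digestion for your measurement to miss or for tracking to explain.

Go ahead and outline the cells from the phalloidin channel, filling any holes. Choose one gelatin threshold, check by eye that it keeps small spots, and apply it to coded images from both groups. Calculate 100 × degrading cells ÷ all cells, and divide the dark area beneath cells by the number of degrading cells. Summarise each repeat separately and compare the groups using those three repeats as your replicates.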